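A gel band that survives RNase H may still contain the RNA–DNA hybrid that this enzyme destroys. Some hybrids resist when the displaced DNA strand folds into a quadruplex, probably because the fold is so stable. Counting only what digestion removes therefore gives too few.

Likewise, blank agar plates do not prove a worm culture free of bacteria, because mycoplasma generally won't grow on routine agar. The mechanisms differ, but both tests work on familiar members of a group and return nothing for an unusual one.

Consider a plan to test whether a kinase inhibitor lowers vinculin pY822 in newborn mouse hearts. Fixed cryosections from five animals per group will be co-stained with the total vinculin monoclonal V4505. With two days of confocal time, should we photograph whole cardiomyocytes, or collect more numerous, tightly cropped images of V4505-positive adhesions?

Cropping entrusts one detector with finding all the target, so any variety that escapes it is never recorded. V4505 stands where the enzyme and the agar stood, and phosphorylated vinculin is the exception. Untreated hearts would already look weak, and an effective inhibitor might appear useless.

Where the exception lies must be learned from the tissue. In developing mouse heart, most pY822 is in cytoplasmic puncta unlabelled by V4505, conceivably because the protein changes shape. Photograph whole cells at high magnification in single planes. Identify cardiomyocytes with alpha-actinin and junctions with N-cadherin, and compare background-subtracted pY822 over the entire cell area. Judge authenticity using newborn Y822F hearts, in which the site cannot be phosphorylated and genuine puncta are absent.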